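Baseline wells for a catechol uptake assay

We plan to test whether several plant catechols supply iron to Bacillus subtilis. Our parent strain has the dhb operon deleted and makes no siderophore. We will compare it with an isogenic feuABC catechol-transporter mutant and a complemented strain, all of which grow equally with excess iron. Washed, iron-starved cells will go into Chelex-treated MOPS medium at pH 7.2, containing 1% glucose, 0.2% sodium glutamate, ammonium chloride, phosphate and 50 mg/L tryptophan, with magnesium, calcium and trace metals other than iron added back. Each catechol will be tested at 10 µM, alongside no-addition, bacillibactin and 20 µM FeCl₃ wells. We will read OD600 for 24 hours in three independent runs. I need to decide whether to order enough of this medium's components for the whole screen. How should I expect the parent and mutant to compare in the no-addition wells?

FeuABC gives a cell an advantage only when there is a suitable iron complex for it to import, so the comparison depends on whether anything in the no-addition wells could supply one.

The cells are the most obvious source. A strain that merely fails to finish bacillibactin, as sfp-defective laboratory strains do, still releases dihydroxybenzoate and its glycine conjugate, which could favor the parent. Your deletion of the whole dhb operon removes those precursors too. It also rules out siderophore carried over from the preculture, and washing should remove most of whatever the starter medium contributed.

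The medium offers no convincing substitute. There is no yeast extract or other undefined ingredient that might bring in catechols, and tryptophan is aromatic but lacks the adjacent hydroxyl groups that bind iron in these compounds. Glutamate and phosphate interact with iron, but neither should make a Feu substrate. Your recipe also omits the citrate found in many Bacillus minimal media. The cells might excrete some as they use glucose, but ferric citrate enters through a separate transporter that both strains retain.

Some iron will survive Chelex treatment or return with the added salts, and the cells may keep a small reserve after starvation. Both strains can draw on that reserve and take up trace iron through routes such as EfeUOB, so I would not be surprised by a few doublings. That would raise the two baselines together. A general fitness defect in the mutant is unlikely given its equal growth with excess iron, and your complemented strain already covers an unintended effect of the construction.

I therefore expect the parent and mutant to grow poorly and about equally without additions, with the complemented strain alongside them. I am fairly confident of the similarity, though less sure of the final OD, which depends on residual iron. FeCl₃ should lift all three, while bacillibactin should favor the two with a working transporter. Go ahead and order the components for the whole screen.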